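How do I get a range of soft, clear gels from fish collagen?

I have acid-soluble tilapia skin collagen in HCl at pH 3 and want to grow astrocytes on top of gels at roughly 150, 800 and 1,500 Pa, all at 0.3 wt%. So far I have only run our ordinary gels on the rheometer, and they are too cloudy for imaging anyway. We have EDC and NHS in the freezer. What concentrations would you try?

Hold the NHS:EDC molar ratio at 0.1, and use final EDC concentrations of 22, 53 and 100 mM, with 2.2, 5.3 and 10 mM NHS. The middle recipe is interpolated.

The ratio matters most. At the familiar 0.5–1, stiffness stops tracking dose linearly, so targets are hard to hit. At 0.1 it climbs steadily, then levels off above about 100 mM EDC. Skip 10 mM and below, which won't give a stable gel.

Leave out neutralizing buffer, because it encourages cloudy fibrils. Dissolve the crosslinkers in water with NaCl, keeping salt equal across gels. Chill this solution and the acidic collagen on ice, combine them, and shake about 20 times. Spin for one minute at 1,000 rpm and 4 °C, return to ice, and promptly pour 2 mL per 35 mm dish. Leave overnight at 25 °C, then give six 40-minute PBS washes.

These recipes come from one laboratory, so check your lot by rheometry at 37 °C after 24 hours. Your cells may also need an adhesive coating such as vitronectin.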